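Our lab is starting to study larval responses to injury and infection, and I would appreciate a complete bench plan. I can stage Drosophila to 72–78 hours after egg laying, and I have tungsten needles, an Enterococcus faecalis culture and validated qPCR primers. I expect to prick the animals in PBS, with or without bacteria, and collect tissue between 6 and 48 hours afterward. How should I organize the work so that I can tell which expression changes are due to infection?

A quick experiment in PBS could mistake organ damage for a response to a small wound or to bacteria. These larvae are pressurized, and in aqueous liquid their gut and fat body regularly burst through the puncture, even with a fine needle. The most important change is to wound them under mineral oil.

1. Stack about eight sheets of parafilm and pipette 50 µL of oil on top.
2. Rinse the larvae. Briefly dip the septic group in E. faecalis at an OD600 of 10 in PBS. Another species would need its own dose pilot.
3. Move the coated larvae into the oil, where the coating will still infect. Place sterile injury and unwounded groups directly in separate, clean pools.
4. With the site submerged, puncture the two injury groups laterally in abdominal segment 7 or 8, using a tip of about 1 µm.
5. Hold all three groups in oil on ice for ten minutes. Chilling probably reduces contractions while sealing begins.
6. Discard larvae with tissue protruding, and put the rest on fresh food.
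7. At collection, accept wounded animals only if the puncture bears a melanized clot.

Sample both controls at every time point, since sterile injury activates immune signaling and can shift fat body lipid transcripts much as infection does. Host gene induction therefore cannot prove infection. Measure bacterial 16S rRNA against a host reference transcript, using uninfected larvae to show the background from gut flora.

Run a small pilot first, counting extrusions after the hold and survivors the next day. If extrusion is frequent, check that oil covers the site, then check your depth. The case for oil is qualitative, its mechanism is untested, and the volume, padding and timing are simply working values. If a colleague already gets good yields in buffer, compare both media before replacing that protocol. Do not assume the benefit extends to other stages or to microinjection.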